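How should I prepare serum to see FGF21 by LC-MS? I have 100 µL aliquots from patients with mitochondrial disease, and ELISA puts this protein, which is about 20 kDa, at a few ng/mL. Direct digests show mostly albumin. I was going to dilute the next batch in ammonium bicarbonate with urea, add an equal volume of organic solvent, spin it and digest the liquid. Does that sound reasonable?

Change the diluent to pure water, and use acetonitrile at 60%. Abundant proteins precipitate between roughly 50% and 60%, so an equal volume leaves extra albumin behind. Salt makes small proteins precipitate at lower percentages, so in buffer you can lose FGF21 before the albumin has cleared. Bicarbonate is untested, but I would distrust it too. Skip the urea, which may keep albumin dissolved. Acetonitrile already partly unfolds proteins.

Mix 100 µL of serum with 100 µL of water, then add 300 µL of acetonitrile. Bath-sonicate for 10 minutes at 20 °C, spin at 12,000 × g for 10 minutes, and vacuum-dry the supernatant. At your concentrations, you may also need size exclusion.

The evidence on salt is only qualitative, so first try 45–70% in five-point steps. Examine supernatants and pellets by stained gel and FGF21 immunoblot, spiking if necessary. Take the lowest percentage that clears albumin and retains FGF21, and add more water if none does. Finally, measure recovery by comparing intact FGF21 spiked before and after precipitation.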